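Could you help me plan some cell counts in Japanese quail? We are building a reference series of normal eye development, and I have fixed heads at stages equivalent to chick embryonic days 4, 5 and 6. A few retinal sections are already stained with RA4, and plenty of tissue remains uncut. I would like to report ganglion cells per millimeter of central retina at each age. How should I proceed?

A quick RA4 tally could put other neurons into your ganglion cell series. In chick, precursors of every retinal neuron class briefly carry RA4 and neurofilament-M, and neither shape nor vitreal position separates them. By day 6, RA4 also misses most ganglion cell bodies.

Base the series on Islet1-positive nuclei that lack Prox1, which removes horizontal cells.

1. Cut 10 µm central sections at a fixed distance from the optic nerve head.
2. Try the chick dilutions, 1:50 for mouse anti-Islet1 and 1:5,000 for rabbit anti-Prox1, with DAPI.
3. Score the whole retinal thickness in thin confocal planes, and divide by retinal length.
4. At your oldest age, drop cells containing choline acetyltransferase (ChAT), because cholinergic amacrine cells also pass the Islet1/Prox1 test.

This scheme rests on largely qualitative chick staining, so validate it in quail. At each stage, look for broad agreement with Brn3a, confirm that counted cells lack AP2α, and check whether ChAT has appeared. Present the numbers as estimates, and do not extend the rule to older retinas.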